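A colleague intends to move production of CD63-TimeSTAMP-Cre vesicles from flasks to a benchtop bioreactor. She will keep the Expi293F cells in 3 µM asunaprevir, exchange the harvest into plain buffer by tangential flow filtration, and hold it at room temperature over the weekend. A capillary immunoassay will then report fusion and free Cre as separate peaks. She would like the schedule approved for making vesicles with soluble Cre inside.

Inhibiting the linker during loading and washing afterwards assumes that cleavage resumes in purified vesicles, and with this construct it does not. She should expect a fusion peak and hardly any free Cre on Monday. Moving the weekend hold to 37 °C would not help. Nor should she rely on extra filtration volumes, because lingering drug is only one possible explanation, and the protease may just be inactive in isolated vesicles.

The essential correction is in the reactor. Cells grown without asunaprevir yield vesicles that already hold free Cre, together with some intact fusion. The ratio of her two peaks is settled by the time the material is purified.

If there is time for cloning, she should replace TimeSTAMP with the Synechocystis DnaB mini-intein bearing C1A and S155D, which loads more free Cre, though it too leaves some uncut. Otherwise, I approve the run with these changes. Remove asunaprevir from every stage, harvest at roughly 48 hours, cancel the weekend hold, and assay equal particle numbers straight after purification.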